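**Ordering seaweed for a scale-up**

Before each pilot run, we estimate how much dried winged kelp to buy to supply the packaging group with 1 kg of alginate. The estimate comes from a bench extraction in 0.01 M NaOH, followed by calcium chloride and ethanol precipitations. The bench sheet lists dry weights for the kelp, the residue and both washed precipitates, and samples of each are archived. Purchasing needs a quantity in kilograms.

1. Hold the order until the sugars are measured. After such mild extraction, the calcium solid can be mainly non-alginate, with more fucose than mannuronic acid. Ordering by its weight could leave us severalfold short, possibly tenfold or more. That range is too weakly supported to serve as a multiplier.
2. Hydrolyse the archived samples (72% sulfuric acid, 30 °C, one hour; then 4%, 121 °C, one hour). Include known alginate to reveal losses.
3. Determine both uronic acids, fucose and glucose by anion-exchange chromatography, and measure ash. Relabel the precipitates accordingly, because alginate can bypass the calcium step.
4. Multiply each precipitate's mass by 0.907 and by its combined, recovery-corrected mannuronic and guluronic acid fraction. This counts only alginate.
5. Confirm that no sugar's precipitated mass exceeds its mass in the kelp minus that in the residue, since an excess signals error.
6. Divide the alginate in the fractions we will supply by the dry kelp mass, then divide 1 kg by that ratio to obtain the order. If it is impractically large, reconsider the extraction.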